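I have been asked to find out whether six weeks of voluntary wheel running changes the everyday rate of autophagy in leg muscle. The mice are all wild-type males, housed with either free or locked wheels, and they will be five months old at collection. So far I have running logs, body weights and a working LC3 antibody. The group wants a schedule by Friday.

Before committing any runners, I must confirm that colchicine raises muscle LC3-II in our fed, sedentary mice. It generally does, but some laboratories get no rise, for unknown reasons. I'll inject spare males intraperitoneally with 0.4 mg/kg or vehicle at 0 and 24 hours, then blot tibialis anterior taken at 48 hours. Their scatter will set my group sizes.

Simply blotting untreated runners would leave me guessing, because a stronger band could mean faster production or slower disposal. Blocking disposal lets me estimate turnover.

If the rise is clear, everyone keeps eating. I'll split each housing group between drug and vehicle, take the difference in mean normalized LC3-II as flux, and test the running-by-colchicine interaction.

If nothing builds up, I can't escape by going to 0.6 mg/kg, which can be fatal. I'll seek approval for matching groups fasted during treatment, with water and close monitoring, and pilot the shortest fast that gives accumulation. Those groups would tell me about induced flux only, leaving the everyday rate unresolved.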